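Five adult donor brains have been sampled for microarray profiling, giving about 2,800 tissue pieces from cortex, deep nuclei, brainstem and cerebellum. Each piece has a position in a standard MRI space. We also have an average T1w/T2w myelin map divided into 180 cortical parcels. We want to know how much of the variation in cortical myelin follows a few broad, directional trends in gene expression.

Suppose that position along a few brain-wide axes leaves a mark on many genes. Centered expression is then X = TPᵀ + E, where T holds axis scores, P holds gene loadings and E is everything else.

Because T varies with position, we seek unit gene weights w and a unit direction c that maximize cov(Xw, Yc). Here Y contains standardized (|x|, y, z), with the absolute value pooling hemispheres. The solution is the leading singular vector pair of XᵀY. Deflating and repeating gives partial least squares (PLS).

Which samples belong in X? Substitution gives XᵀY = PTᵀY + EᵀY, so the signal grows with the spread of T across positions. Cortex is comparatively uniform and may cover only a short stretch of each axis. The very different noncortical samples can supply that spread. We should therefore fit on the whole brain, although myelin is our only target and is mapped only in cortex.

The procedure follows.

1. Correct donor effects over all structures together, since separate normalization would subtract that spread.
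2. Choose the component count, probably three, by repeated tenfold cross-validation of coordinate prediction on 70% of samples. Test on the remainder, and also hold out whole donors.
3. Refit on everything and compute T = XR, where R is the fitted rotation matrix. Look for rostral-caudal, dorsal-ventral and medial-lateral patterns.
4. Now select cortical scores and interpolate them onto the surface by distance weighting, tuning the smoothing on held-out scores. Average within the 180 parcels.
5. Fit myelin = b₀ + b₁T₁ + b₂T₂ + b₃T₃ + error. Use spin tests and a coordinates-only baseline, because smooth maps can agree through position alone.
6. Refit on genes shared with an independent dataset, score it, and correlate regional scores.

The developmental origin of these axes is an interpretation. Evidence for the advantage is limited and may partly reflect sample count, so repeat with cortex-only PLS and bootstrap the R² difference.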